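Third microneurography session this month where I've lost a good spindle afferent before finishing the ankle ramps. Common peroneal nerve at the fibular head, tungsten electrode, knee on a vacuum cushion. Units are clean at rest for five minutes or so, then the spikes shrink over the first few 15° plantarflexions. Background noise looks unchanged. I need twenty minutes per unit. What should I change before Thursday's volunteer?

Most likely the nerve is sliding relative to the electrode tip as the ankle moves. Stability at rest, followed by shrinking spikes with unchanged noise, fits that much better than an electrode fault. I'd change these things, in order:

- Reduce the nerve's excursion. Start with 5° ramps at 2–5° per second around mid-range, and build up only while spike height holds. Plantarflexion with inversion tensions this nerve, so prevent inversion and keep the knee flexed about 30–60°.
- Stop the footplate moving the leg. Align its axis with the ankle's, since any mismatch pushes the shank along on every ramp. Support the thigh and lower shank separately, and check that the cushion holds its vacuum.
- Let the electrode float. Leave a slack loop of fine lead, taped to skin a few centimetres away, with the preamplifier secured and nothing touching the shaft. If the skin drags during ramps, choose an entry point where it moves less, perhaps slightly more proximal.

To tell these apart, do a dry run on a colleague before Thursday. Put ink dots over the fibular head and tibia and film the full ramps. If both move, fix the alignment and support. If only the recording site moves, suspect skin drag. If neither does, nerve sliding remains the best bet.

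On the day, run a few ramps once you are in the fascicle, before isolating a unit, so you can abandon an unstable track early. If spikes begin shrinking, stop and return to the starting angle. Recovery suggests reversible movement, so continue with a smaller range. Otherwise, try a tiny electrode adjustment and confirm from the waveform and tendon response that it is the same unit.

Run the essential ramps first, since some units won't last twenty minutes whatever you do. If 15° is indispensable and still loses them, try recording in the popliteal fossa, where the deeper insertion supports the electrode better.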